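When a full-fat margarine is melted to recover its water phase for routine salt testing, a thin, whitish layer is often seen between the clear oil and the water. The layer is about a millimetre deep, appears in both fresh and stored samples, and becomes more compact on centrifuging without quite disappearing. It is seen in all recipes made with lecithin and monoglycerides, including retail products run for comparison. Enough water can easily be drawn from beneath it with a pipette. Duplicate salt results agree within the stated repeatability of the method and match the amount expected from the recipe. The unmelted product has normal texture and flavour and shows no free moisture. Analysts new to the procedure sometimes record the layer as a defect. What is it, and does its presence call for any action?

It is a normal interfacial layer, and no corrective action is needed. Melting breaks most of the emulsion, but lecithin and monoglycerides collect between the oil and water, holding fine droplets and any milk protein present. Centrifuging packs this material down without fully separating it. Its presence in retail products, together with your correct, repeatable salt results, shows that neither the margarine nor the test is at fault.

Continue drawing water from beneath it, gently expelling a little air as the pipette passes through and wiping the tip before dispensing. Add a photograph and a sentence to the method, such as "A thin whitish layer at the interface is normal and should not be recorded as a defect", so new analysts know what to expect.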